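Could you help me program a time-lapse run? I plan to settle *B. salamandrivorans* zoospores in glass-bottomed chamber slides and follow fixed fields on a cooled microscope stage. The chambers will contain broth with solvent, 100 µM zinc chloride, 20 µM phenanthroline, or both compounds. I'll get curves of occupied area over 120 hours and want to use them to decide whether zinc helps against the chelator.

Extend the booking to nine days. Frequent frames cannot capture a benefit that appears after filming stops. In broth at this dose, zinc gives no detectable growth rescue over five days, but cultures that had it partly recover in plain medium and overtake those given only chelator. This is known from one strain in well plates, so check that it carries over to your slides.

Add chambers at 4 and 100 µM phenanthroline, each with and without zinc. Too little chelator permits unaided recovery, while too much leaves both groups without regrowth.

At 120 hours, record every field, exchange all chambers identically into plain medium, and revisit the fields to see that the spores are still there. Film for four more days without altering the settings, and count developing sporangia as growth while excluding precipitate. Repeat with independent harvests.

Judge zinc against the chelator-only chambers at both endpoints. With matching regrowth, try more chelator, and with none, try less. Report no detectable benefit in this setup if the curves still coincide, or improved recovery if zinc leads only after the exchange.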